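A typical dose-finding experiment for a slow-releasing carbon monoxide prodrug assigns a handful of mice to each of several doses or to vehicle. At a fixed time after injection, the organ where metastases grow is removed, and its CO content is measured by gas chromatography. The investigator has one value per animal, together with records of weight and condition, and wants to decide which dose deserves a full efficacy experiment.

The usual rule demands a rise in organ CO, which can eliminate doses that work. Each reading equals endogenous CO plus a transient addition, Δ. With n mice per group, a difference between means has standard error SD×√(2/n). Reliable detection takes about 2.8 standard errors, giving n ≈ 16×(SD/Δ)². Five mice therefore reveal only additions approaching twice the background SD, and biological activity need not require that much.

Instead, compare tumor growth under each regimen with growth under its CO-depleted product, and advance the lowest tolerated dose producing convincing, worthwhile slowing.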